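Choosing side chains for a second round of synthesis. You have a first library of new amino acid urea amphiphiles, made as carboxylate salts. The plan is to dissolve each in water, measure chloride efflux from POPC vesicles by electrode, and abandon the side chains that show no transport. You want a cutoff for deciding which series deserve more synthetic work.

Screen from 5 mM DMSO stocks, and abandon no side chain on an aqueous negative until it has been retested that way. Leucine and phenylalanine urea-carboxylates transport chloride in this assay when delivered in DMSO, while plain-water stocks are reported to give no significant efflux. If your analogues share that behaviour, no cutoff could rescue the series you would lose.

Begin at 10 mol% relative to lipid. Raise the dose by adding more of the same stock, with a matching DMSO blank at each volume. Keep the bar low, because the known salts need upwards of 15 mol% to release half the chloride in 270 seconds. Some analogues may stay silent even from DMSO, as the glycine one does at 10 mol%.

Experience with solvents is mixed across labs, so test one clearly active compound from 5 mM DMSO, water and 95:5 water/ethanol, in blank-corrected triplicates on one vesicle batch. Check the stocks for solids, and switch only if an aqueous one equals or exceeds DMSO. List stock solvent and concentration with every result, and advance the series that reproducibly exceed their blanks.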